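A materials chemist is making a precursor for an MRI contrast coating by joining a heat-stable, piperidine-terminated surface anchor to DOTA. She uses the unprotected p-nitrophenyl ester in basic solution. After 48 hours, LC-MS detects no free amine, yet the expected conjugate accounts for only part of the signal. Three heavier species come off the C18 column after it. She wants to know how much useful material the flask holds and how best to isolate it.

The workup follows from a mass balance.

Let A be the neutral mass of the amine. Forming an amide adds DOTA (404.19) less water (18.01), so the product has mass A + 386.18.

That conjugate still has three carboxylic acids. Esterifying one with p-nitrophenol adds 139.03 less 18.01, or 121.02. Three available sites therefore give four possible species:

M(n) = A + 386.18 + 121.02n, for n = 0 to 3.

An ion of charge z appears at (M + 1.007z)/z, so doubly charged members are 60.5 apart. Each added group replaces an acid with something more hydrophobic, which explains later elution. The ester assignment is presumed, and how the groups get there is not established.

Every member already contains the desired amide. Loss of the amine thus reports the sum of all four, whereas immediate HPLC collects only n = 0. If the adducts make up a molar fraction f of the conjugate, that workup loses f, and complete conversion could multiply recovery by up to 1/(1 − f). A share of one half would mean up to twice the product. This is a calculated ceiling, and UV areas tend to overstate f because nitrophenyl groups absorb.

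Nitrophenyl esters cleave far more readily than amides in warm base, which gives the procedure:

1. Search for the series, and skip heating if only n = 0 appears.
2. Otherwise, **stir the mixture at 70 °C for 3 hours before concentrating or acidifying**, while the base remains. Try an aliquot if stability is doubtful, and exclude ligands that warm base damages.
3. Reanalyse a cooled sample for falling adducts and rising product. Released p-nitrophenol proves little, since spare reagent also yields it.
4. These conditions are not optimised, so continue with hourly checks if needed, stopping if degradation appears.
5. Cool, remove solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA, locating p-nitrophenol at 317 nm. Freeze-dry fractions of at least 95% purity that are free of adducts and metal complexes.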